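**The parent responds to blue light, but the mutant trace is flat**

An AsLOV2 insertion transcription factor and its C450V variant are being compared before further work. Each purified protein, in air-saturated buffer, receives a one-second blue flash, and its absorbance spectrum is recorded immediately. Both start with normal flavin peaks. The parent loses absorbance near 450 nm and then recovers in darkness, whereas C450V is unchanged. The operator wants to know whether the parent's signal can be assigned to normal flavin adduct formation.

**Assessment.** Yes, and C450V is the appropriate control. Cysteine mutants become doubtful when they stand in for the dark signaling state while a cellular output builds up over hours of light. There they can still switch tenfold or more, and Q513L is the better first choice, although reports are mixed and each fusion needs checking in its own assay.

Here the exposure lasts one second, and the measurement reports the flavin directly. No downstream product accumulates. The question concerns the adduct, which requires Cys450, so removing that residue tests exactly the right thing.

**Action.** Proceed with the usual analysis.

1. Subtract the buffer baseline from every spectrum.
2. Subtract each protein's dark spectrum from its post-flash spectrum.
3. Assign the parent's reversible, cysteine-dependent bleaching to adduct formation. The mutant's normal starting peaks show that its flat trace is not due to missing flavin.
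4. If you need the adduct lifetime, fit the parent's recovery near 450 nm to an exponential.

No additional mutant is needed for this conclusion.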